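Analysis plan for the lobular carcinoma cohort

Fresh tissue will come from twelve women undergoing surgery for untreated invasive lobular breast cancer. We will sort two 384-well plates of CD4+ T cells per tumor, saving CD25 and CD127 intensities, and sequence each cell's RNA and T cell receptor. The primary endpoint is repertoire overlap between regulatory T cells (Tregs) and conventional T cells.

CD25+CD127+ cells will form their own population, separate from CD25+CD127-low Tregs and CD25-negative conventional cells. Although mostly conventional in blood, they can resemble activated Tregs in breast tumors and share many Treg clones, so counting them as conventional could inflate our endpoint.

Because prior evidence is sparse, we will check within each tumor whether their FOXP3, CCR8, LAYN and CTLA4 expression aligns them with Tregs. We will report all three pairwise Morisita–Horn similarities per patient, taking Tregs versus CD25-negative cells as primary. Pooled results will appear only in sensitivity analyses.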